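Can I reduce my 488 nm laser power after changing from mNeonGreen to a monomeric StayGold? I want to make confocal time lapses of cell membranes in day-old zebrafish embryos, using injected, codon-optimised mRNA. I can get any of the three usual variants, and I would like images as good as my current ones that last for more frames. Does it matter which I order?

Order mStayGold and leave the laser alone. In this preparation it is about as bright as mNeonGreen, so reducing power just costs signal. Your gain is markedly slower bleaching. The other two also bleach more slowly at equal power, but StayGold-E138D is about half as bright and mBaoJin is dimmer than mNeonGreen too.

Before fixing settings, make the candidate and mNeonGreen with matching tags and codon optimisation. Inject each at the one-cell stage with membrane-targeted mScarlet3 mRNA, using 40 pg of each mRNA, so that red accounts for injection volume. Image identically, subtract laser-off backgrounds, divide mean green by mean red, and average within each embryo. The candidate's ratio divided by mNeonGreen's is its relative brightness.

For E138D, doubling power gives comparable images and still outlasts mNeonGreen, though the extra light is not known to be harmless. For mBaoJin, try your usual power divided by relative brightness and see whether the signal returns. In either case, watch embryo health and judge bleaching from equal starting signal. With mStayGold and matching ratios, keep your present power.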